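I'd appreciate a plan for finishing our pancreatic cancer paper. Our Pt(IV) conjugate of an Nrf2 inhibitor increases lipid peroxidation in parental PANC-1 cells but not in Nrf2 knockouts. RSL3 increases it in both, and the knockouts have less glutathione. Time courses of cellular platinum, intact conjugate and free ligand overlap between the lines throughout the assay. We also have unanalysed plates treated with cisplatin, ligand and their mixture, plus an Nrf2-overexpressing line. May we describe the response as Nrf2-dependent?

The standard reading is that a response lost with a gene depends on that gene. Its weakness with Pt(IV) drugs is that deleting Nrf2 can also slow their reduction, so the knockout may receive less active drug. Your overlapping time courses show that uptake and release are unchanged, so that weakness does not apply and you can use the standard reading.

1. Put those time courses beside the peroxidation result, because they carry the most weight. Cellular platinum shows equal accumulation, while intact conjugate and free ligand show equal activation. Experience with Pt(IV) reduction differs among labs, so it needs checking for each compound and cell line, and you have already done so for this pair.

2. Plot the vehicle baseline and the treated-to-vehicle fold change for each line. Test whether the treatment effect differs by genotype across your independent replicates. Include RSL3, which shows that the knockout signal could have gone higher.

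3. Report absolute glutathione, and calculate depletion as 1 − treated/vehicle within each line. The smaller pool in the knockouts does not undermine your conclusion. Protein cysteines can reduce some Pt(IV) compounds, and you have measured release directly.

4. Analyse the cisplatin, ligand and mixture plates at matched doses to describe what each payload contributes. If the ligand lowers Nrf2 targets but does not raise peroxidation by itself, call it a possible sensitizer to platinum. Dependence on Nrf2 still leaves room for platinum to play a part.

5. Treat the overexpressing line to gauge how complete the dependence is. A response that shrinks but persists suggests that it is partial.

You can then write that the conjugate raises lipid peroxidation in parental but not knockout cells despite comparable uptake and release, which supports an Nrf2-dependent response. You need no further activation experiments to make that statement.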